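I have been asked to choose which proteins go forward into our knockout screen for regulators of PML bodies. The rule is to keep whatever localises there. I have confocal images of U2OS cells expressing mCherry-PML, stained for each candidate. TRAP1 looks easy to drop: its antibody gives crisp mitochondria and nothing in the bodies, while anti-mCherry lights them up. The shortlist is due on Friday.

Dropping TRAP1 assumes this antibody could see it in a PML body. Crisp mitochondria don't establish that, and anti-mCherry tests penetration while leaving epitope masking open. I need bodies known to contain TRAP1. I'll replace its mitochondrial targeting sequence with GFP, keep the epitopes, coexpress mCherry-PML, and repeat the same TRAP1 stain in far-red. If the antibody follows GFP into the bodies, my negative means no detectable enrichment. If it sees only diffuse fusion, or GFP never gets there, TRAP1 stays on the list as undetermined.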